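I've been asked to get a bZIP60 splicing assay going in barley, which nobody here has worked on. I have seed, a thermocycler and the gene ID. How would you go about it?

I'd set up RT-PCR with primers flanking the IRE1 intron, and get it working on DTT-treated seedlings first.

- Download the cDNA from Ensembl Plants and align it with rice OsbZIP50 (also called OsbZIP74) and maize bZIP60. Look for the conserved pair of stem-loops around an intron of about 20 bases, which the annotation probably won't mark.
- Design two primer pairs giving 120 to 200 bp products, so the size difference resolves.
- Grow seedlings for about a week. Submerge roots or cut leaf pieces in 2 to 5 mM fresh DTT for two hours, alongside a water control. Roots take it up more readily.
- Extract RNA, treat with DNase and reverse transcribe 1 µg. Run 30 to 35 cycles, annealing near 58 °C, with no-RT and water controls.
- Separate the products slowly on 3 to 4% agarose or 8% polyacrylamide.

You should see a smaller band appear with DTT. Sequence it to confirm the junction. A third, slower band is usually a heteroduplex. If you later need to score faint bands, amplify genomic DNA alongside as the background, since unspliced template alone may give a trace of spliced-size product.

If you get only the unspliced band, vacuum infiltrate the DTT or try 5 µg/ml tunicamycin for four hours, then recheck the orthologue. If nothing amplifies, test a housekeeping gene and add 3 to 5% DMSO, since barley transcripts are often GC-rich.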